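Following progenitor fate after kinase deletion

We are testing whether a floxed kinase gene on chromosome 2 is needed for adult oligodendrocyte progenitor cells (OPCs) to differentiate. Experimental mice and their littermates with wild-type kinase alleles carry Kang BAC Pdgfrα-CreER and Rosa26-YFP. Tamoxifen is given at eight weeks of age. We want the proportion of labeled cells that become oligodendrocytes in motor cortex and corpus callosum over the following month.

Specificity belongs to the driver and reporter together. The Kang driver is a concern when crossed to Tau-mGFP, where it can give widespread GFP that obscures individual cells, even with minimal tamoxifen. That situation calls for tracing with Rivers Pdgfrα-CreERT2. These mice carry Rosa26-YFP, with which Kang is specific, so use the existing cross as planned.

1. Genotype the driver, reporter and kinase alleles. Confirm the driver's source in the colony records, because the two Pdgfrα lines are easily confused by name.

2. Give both genotypes the same standard tamoxifen course. Expect recombination in about 90% of OPCs. This high efficiency is useful because it leaves few unrecombined cells to mask a phenotype.

3. Collect tissue on days 7 and 30, including routine vehicle-treated and Cre-negative controls. The early time establishes the starting population, while the controls reveal uninduced recombination and staining background.

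4. Stain the early sections for YFP and PDGFRα. Divide double-positive cells by all PDGFRα-positive cells, and check that this fraction matches between genotypes, so that later comparisons start from equivalent labeling.

5. Measure kinase loss separately, using a validated protein or functional assay. Reporter activation does not prove that both copies of another gene were deleted.

6. Stain the later sections for YFP, PDGFRα and CC1. Count them blind to genotype, and divide YFP-positive, CC1-positive cells by all YFP-positive cells. This gives the differentiated proportion.

7. Compare genotypes within each region, treating each mouse as one replicate. Differentiation is normally faster in corpus callosum than in cortex, so pooling regions could mislead.

8. Record OPC and labeled oligodendrocyte densities in the same sections. A proportion can shift because progenitors were lost, and densities help distinguish that from altered oligodendrocyte production.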